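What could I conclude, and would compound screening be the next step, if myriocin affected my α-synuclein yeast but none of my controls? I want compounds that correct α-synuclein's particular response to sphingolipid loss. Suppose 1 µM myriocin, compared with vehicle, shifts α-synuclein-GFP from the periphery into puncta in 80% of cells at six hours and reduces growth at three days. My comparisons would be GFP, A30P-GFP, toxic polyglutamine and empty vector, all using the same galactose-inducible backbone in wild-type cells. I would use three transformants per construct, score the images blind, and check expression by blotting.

Myriocin lowers sphingolipid synthesis, and in doing so it changes the surface on which α-synuclein sits. Plasma membrane packing, lipid organization and endocytic traffic can all shift. Other proteins attached to that surface might therefore move into puncta too.

Would any control reveal that? GFP is soluble, A30P binds membranes poorly and is largely cytosolic in yeast, polyglutamine forms internal aggregates, and empty vector provides nothing to image. None starts substantially at the plasma membrane. All four could remain unchanged while myriocin clustered or internalized membrane along with whatever was bound to it.

Other explanations are better covered. Galactose changes metabolism as well as inducing expression, but every strain receives it. The vehicle comparison handles solvent, the GFP controls argue against the tag alone making puncta, and blotting would reveal a substantial rise in expression. Three transformants and blind scoring address clonal quirks and observer bias.

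Does reduced growth establish specificity? Unaffected toxic polyglutamine argues against myriocin simply finishing off any sick cell. It leaves open the risk that an abundant membrane-binding protein burdens an already depleted membrane. Nor does growth at three days show that the puncta at six hours caused the harm.

You could conclude that myriocin redistributes α-synuclein and impairs growth in a way these controls do not share, consistent with a requirement for membrane binding. Calling the response particular to α-synuclein would go further, and a screen built on it could mainly recover compounds that restore membranes generally.

Before screening, run one unrelated GFP-tagged peripheral membrane protein, preferably one binding through an amphipathic helix, through both assays using the same backbone, with comparable expression and starting localization. If it stays peripheral and growth is unaffected, proceed to the screen. If it shares only one response, screen on the other. If it shares both, treat the phenotype as a general membrane effect and do not use it to seek α-synuclein-specific compounds.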